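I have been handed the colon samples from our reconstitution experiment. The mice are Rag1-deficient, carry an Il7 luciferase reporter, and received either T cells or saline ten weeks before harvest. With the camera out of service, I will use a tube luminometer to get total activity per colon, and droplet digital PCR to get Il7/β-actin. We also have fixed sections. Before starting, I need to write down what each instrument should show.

I should predict cell number and expression separately. T cells consume the surplus IL-7 that expanded the producing epithelium, so total light should fall. Lost epithelium takes β-actin with it, largely cancelling in PCR. Consumption also apparently relieves IL-7 receptor-dependent repression of Il7, so the ratio may rise modestly.

I will count producers, divide the fold change in light by their fold change, and see whether that estimate moves with PCR. Results are mixed across laboratories, so I must check both directions in our samples.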